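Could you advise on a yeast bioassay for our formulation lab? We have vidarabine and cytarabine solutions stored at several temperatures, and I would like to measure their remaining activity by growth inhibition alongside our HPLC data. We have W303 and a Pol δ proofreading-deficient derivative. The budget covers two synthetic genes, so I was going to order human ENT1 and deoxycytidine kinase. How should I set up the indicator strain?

Change the order to human adenosine kinase (ADK) and deoxycytidine kinase (DCK). On the medium below, yeast admits enough of both drugs but struggles to attach the first phosphate. ENT1 would spend half your budget on dispensable transport, leaving vidarabine to DCK, which handles it poorly. Even fresh vidarabine might then give too little inhibition for a standard curve, although the size of that shortfall is unknown.

Integrate both genes at LEU2 in each strain, driving ADK from the TEF1 promoter and DCK from the ADH1 promoter. Repair any ade2 and ura3 defects, then grow the cells on defined medium lacking thiamine, adenine, uracil and leucine. Native uptake may not suffice in YPD.

Use the engineered proofreading mutant as your indicator. Titrate fresh drug above and below 10–20 μM to find the range where growth changes steeply with dose. Dilute stored samples into that range and read their activity against fresh standards run the same day. Include kinase-free cells to reveal toxicity from the formulation itself, and check agreement with HPLC before relying on the assay.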